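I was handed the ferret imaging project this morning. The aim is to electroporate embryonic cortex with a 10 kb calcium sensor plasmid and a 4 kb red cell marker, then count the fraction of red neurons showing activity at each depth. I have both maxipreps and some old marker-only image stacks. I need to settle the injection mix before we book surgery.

I need both plasmids in the same cells, so their mobilities should match. My first thought was that the sensor would dilute out of late-born neurons. Yet in mice, larger constructs favor those superficial cells, while smaller ones also reach earlier-born, deeper neurons, apparently by penetrating farther. Deep red cells could look silent merely because they lack sensor, even with equimolar DNA.

I'll extend the marker to 10 kb and compare supercoiling on an undigested gel. Limited mouse evidence may not transfer to ferrets, so I'll stain pilot sections for sensor across depths.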